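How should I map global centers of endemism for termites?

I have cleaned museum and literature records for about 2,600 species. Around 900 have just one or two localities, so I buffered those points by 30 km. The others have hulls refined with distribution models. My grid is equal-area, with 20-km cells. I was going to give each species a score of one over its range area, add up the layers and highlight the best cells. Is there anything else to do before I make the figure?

Change the score to **1/(A + c)**, with A the range area and **c initially 60,000 km²**.

Most of your 900 buffered species probably live far beyond their circles. Under 1/A, a termite with one 2,827 km² buffer is worth 35 termites with ranges of 100,000 km², all at the spot where somebody happened to dig. Expect little islands around field stations that compete with your real centers.

The size of c matters most. It needs to be comparable to the ranges those species could actually occupy, which is why it starts at about twenty buffers. That brings 35 down to 2.5, whereas a two-buffer floor only gets you to 18.

1. Leave all species in, calculate their weights and sum them in each cell. Call the top 10% of land area your centers.

2. Run this for c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Use the whole spread, because several small constants can agree simply by sharing a flaw.

3. Overlay your localities. Pick the first value at which buffer-sized islands have largely gone but small centers with good independent documentation are still there. Overshoot and you approach ordinary richness. There is no validation against true ranges behind 60,000, so let your maps decide, especially if you later zoom in on one region, where less may be needed.

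4. Say in the paper which centers change with c.

5. Compare your map with smoothed record density. To estimate the leftover bias, train a random forest on log rarity, with record density, climate, elevation, biogeographic realm and rarity in better-known groups such as vertebrates as predictors. Tune it by spatial cross-validation, set density to its maximum everywhere and predict again.

Be prepared for a sizable share of your center area to drop out in that last step, even after damping. Present any newly predicted centers as places to survey.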